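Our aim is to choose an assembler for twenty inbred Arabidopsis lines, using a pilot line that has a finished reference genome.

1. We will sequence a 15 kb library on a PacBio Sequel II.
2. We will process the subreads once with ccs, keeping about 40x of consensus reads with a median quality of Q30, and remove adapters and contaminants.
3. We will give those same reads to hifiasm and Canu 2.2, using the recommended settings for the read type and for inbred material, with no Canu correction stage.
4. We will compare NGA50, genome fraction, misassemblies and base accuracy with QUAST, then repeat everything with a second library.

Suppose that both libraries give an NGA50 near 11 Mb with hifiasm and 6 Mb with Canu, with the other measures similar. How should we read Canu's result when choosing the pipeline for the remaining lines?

A gap of 11 Mb against 6 Mb makes me ask whether Canu was handicapped, and the omitted correction stage is the obvious suspect. But ccs has already turned the noisy subreads into consensus reads at about Q30. Canu's HiFi mode is designed to skip that stage, and it still compresses homopolymers and deals with residual errors when evaluating overlaps. Adding correction could blur real differences between repeat copies, so I see no handicap there.

Could the programs effectively be receiving different data? Consensus calling and cleaning happen once, upstream of both, and 40x is comfortable for either. With a heterozygous plant, reads could separate into two haplotypes that the assemblers report differently, distorting the comparison. Inbred material leaves little to separate, and the inbred settings should keep hifiasm from purging true repeats as duplicate haplotypes.

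Next I wonder whether the score could flatter hifiasm. Reckless joins would inflate N50, but NGA50 breaks contigs at misassemblies and uses the same reference length for both programs. The finished reference belongs to the pilot line, so real differences between accessions won't be counted as errors. Similar genome fraction, misassembly counts and base accuracy also argue against continuity bought at the expense of correctness. Canu is most likely recovering much the same sequence in more pieces.

Arabidopsis chromosome arms are roughly on the scale of the hifiasm figure, so a handful of extra breaks at repeats could nearly halve NGA50. I wouldn't call Canu half as good. That sensitivity might make me suspect luck with one library, but getting the same gap from a second makes chance coverage gaps an unlikely explanation.

I read Canu's result as a real, reproducible disadvantage in contiguity on these data. I am quite sure of that for the pilot, and reasonably confident that the ranking will carry over to similarly sequenced inbred lines, though the margin will vary with their repeats. I would go ahead with hifiasm for the remaining lines.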